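A modest fall in leghemoglobin transcripts after nitrate treatment might suggest that these root-nodule genes are fairly insensitive. But if the control legumes receive the customary low dose of nitrate, their transcripts may be down already, and the most sensitive genes have their response understated most.

In tobacco lysate, similarly, adding an enzyme that loads an unnatural amino acid onto transfer RNA may yield little extra protein. Resident enzymes probably perform the same task, so even an active preparation can be masked. Each control contains an unacknowledged version of the treatment.

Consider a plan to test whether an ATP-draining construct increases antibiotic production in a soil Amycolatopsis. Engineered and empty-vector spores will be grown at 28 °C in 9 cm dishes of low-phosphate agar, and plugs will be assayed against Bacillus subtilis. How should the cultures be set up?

The treatment is energy shortage, which a plate of bacteria can reach without help. The inoculum is a routine choice, like background nitrate, while the resulting stimulus comes from within, like the lysate's activity. A heavy inoculum could inflate control zones and make an effective construct seem idle. Unlike nitrate, however, nutrient consumption cannot be left out, and exhaustion can only be postponed.

In Streptomyces, dense lawns can activate antibiotic production, probably by starvation, so that zones match at 10⁵ spores although extracts differ. Laboratories do not all agree, and the effect in Amycolatopsis must be checked. Pour exactly 20 mL per dish and begin with 10³ viable spores, adding plates at 10⁴ and 10⁵. Sample on successive days, choose conditions giving reproducible growth with small control zones, and verify any apparent equality by LC-MS.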